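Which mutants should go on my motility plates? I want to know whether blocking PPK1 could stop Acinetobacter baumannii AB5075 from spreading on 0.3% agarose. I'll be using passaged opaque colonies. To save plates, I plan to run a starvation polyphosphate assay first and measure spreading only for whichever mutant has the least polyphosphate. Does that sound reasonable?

Plate both the ppk1A and ppk1B mutants, whatever their polyphosphate. In passaged AB5075, ppk1B disruption lowers starvation polyphosphate but leaves motility intact. The ppk1A mutant spreads less with no clear polyphosphate drop, so your shortcut would exclude it.

Findings differ across labs, so check spreading, polyphosphate and growth beside your own phase- and passage-matched parent. PPK1A probably controls motility, but try complementation before naming it, since neighboring genes or background changes could be responsible. Keep the family if either mutant spreads less, and otherwise test the double mutant before rejecting it.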